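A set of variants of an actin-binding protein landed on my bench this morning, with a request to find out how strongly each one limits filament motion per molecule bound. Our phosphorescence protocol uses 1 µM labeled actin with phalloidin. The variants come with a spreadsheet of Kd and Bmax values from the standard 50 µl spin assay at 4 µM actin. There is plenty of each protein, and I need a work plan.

The answer is a ratio, and its denominator needs the most care. The spreadsheet holds apparent constants that may not apply at 1 µM. Overstating occupancy twofold would halve the effect per molecule and roughly halve the cooperativity, in every replicate. Depletion correction cannot rescue that, since ignoring depletion errs toward too little predicted binding. Checking only the wild type will not do either, because related constructs can behave differently.

1. I will cosediment every variant at 1 µM actin, with the same label, phalloidin, buffer and temperature as the phosphorescence samples. Using 200 µl preserves the usual amount of actin per pellet.

2. I will span all the concentrations to be titrated and get v, bound molecules per protomer, from these spins alone. For binding fits, I will subtract bound from total protein to obtain free protein.

3. I will lay the spreadsheet's predictions over the measurements. The evidence for failed transfer is slim and offers no mechanism, so this is how I learn whether it affects my proteins. Agreement permits extrapolation for that variant and range only.

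4. I will record the decays and turn their starting and final anisotropies into θ = arccos[−0.5 + 0.5√(1 + 8√(r∞/r0))].

5. I will fit θ(v) = θsat − (θsat − θ0)(1 − v)^n, where θ0 belongs to undecorated filaments and n roughly counts the protomers influenced by one molecule. Unless this is clearly better than a linear fit, I will make no claim of cooperativity.

6. I will tabulate θ0 − θsat and n individually. Their product is the effect per molecule at low coverage, and variants could differ in either.

7. I will look for bundles, which could also limit motion, using turbidity and FRET between separately labeled filaments. A sample with 20 mM MgCl2 will be my positive control, though loose bundles may escape FRET.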